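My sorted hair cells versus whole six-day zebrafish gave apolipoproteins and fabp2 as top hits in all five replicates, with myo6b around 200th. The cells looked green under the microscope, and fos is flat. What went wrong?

My best bet is that your gate collected autofluorescent gut cells, perhaps with liver and yolk material, alongside real hair cells. These can look green at six days. Even a minority can top the list, because their abundant, tissue-specific transcripts rise well clear of background, while modest markers' fold changes get compressed. Five matching replicates suggest a systematic problem, and flat fos makes dissociation stress unlikely.

First check the normalised counts. If fabp2 is actually higher in whole fish, you have probably ranked by p-value or absolute fold change, mixing depleted genes with enriched ones. Keep genes enriched in the sort and rank by shrunken fold change.

If fabp2 really is higher in sorted cells, run non-transgenic siblings through the same gate. Events there indicate autofluorescence. Plot GFP against a neighbouring channel such as PE, exclude the diagonal, and take only bright, live singlets in purity mode. Under the microscope, autofluorescent cells usually glow through the red filter too, but gut cells can pass both colour checks.

If the siblings are clean, image transgenic larvae for weak reporter expression in the gut, and reanalyse some sorted cells for clumps or passengers. Gut expression calls for another line or a second marker, such as a brief FM 4-64 pulse for neuromast hair cells. Dissecting away the gut before dissociation is the fallback.

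Before making more libraries, check a pilot sort by qPCR for myo6b, fabp2 and, for pancreas, trypsin. Your current list may still hold real markers around myo6b and below. Set aside digestive genes and test candidates by in situ, since qPCR on the same RNA would repeat any contamination.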